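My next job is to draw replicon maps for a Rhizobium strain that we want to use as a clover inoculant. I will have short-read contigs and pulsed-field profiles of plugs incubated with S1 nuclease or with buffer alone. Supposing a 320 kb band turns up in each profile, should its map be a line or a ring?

Bands in these profiles arise in more than one way. Linear DNA enters the gel unaided, many large circles stay in the well until S1 opens them, and some circles band without any treatment. That last behavior occurs in Rhizobiaceae, so I cannot draw a line on the strength of the buffer lane.

I also need to know how many maps to draw. In some bacteria, an opened circle can land on a plasmid that was already visible, which is reason enough to look here. I will pick candidate replicons from the contigs, give each a specific probe, and hybridize a blot of both equally loaded lanes, wells included. A signal that leaves the well after S1 and joins another plasmid at 320 kb earns a separate map.

Then I will digest plugs with an enzyme that has one site in the replicon, far from any possible ends. If I get a single full-length fragment, I will draw a ring. If I get two shorter fragments, or my probe picks out just one of them, I will draw a line.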